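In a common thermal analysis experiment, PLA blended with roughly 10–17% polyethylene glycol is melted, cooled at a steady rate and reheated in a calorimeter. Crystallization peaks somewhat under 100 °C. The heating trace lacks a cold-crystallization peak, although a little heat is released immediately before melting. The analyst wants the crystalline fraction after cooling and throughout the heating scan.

**1. What do the traces reveal about the form present after cooling?**

They leave it open. Neat PLA would give α′ at that temperature, but this plasticizer can make it give α. The heat released before melting signals conversion of α′ without dating its formation, and a modest amount can develop imperceptibly as the sample warms.

**2. How should the fractions be worked out?**

Make one assignment per step, here α going down and additional α′ coming up. Find H(T) by integrating specific heat in excess of the liquid baseline from the melt, per gram of PLA. With T in °C, fully crystalline α requires Δhα = 45.7 + 0.74T − 0.0011T² J/g to melt, and α′ requires 24.8 J/g less. The cooled fraction Xα is the greatest H/Δhα. During heating, the total is Xα + (H − XαΔhα)/Δhα′ until conversion, and H/Δhα afterward.

**3. Why is an X-ray check worthwhile?**

Mistaking α for α′ makes a sample that is 30% crystalline look nearly 40% crystalline. Low-temperature α has been directly confirmed only under narrow conditions, so other grades, rates and plasticizers need their own patterns.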